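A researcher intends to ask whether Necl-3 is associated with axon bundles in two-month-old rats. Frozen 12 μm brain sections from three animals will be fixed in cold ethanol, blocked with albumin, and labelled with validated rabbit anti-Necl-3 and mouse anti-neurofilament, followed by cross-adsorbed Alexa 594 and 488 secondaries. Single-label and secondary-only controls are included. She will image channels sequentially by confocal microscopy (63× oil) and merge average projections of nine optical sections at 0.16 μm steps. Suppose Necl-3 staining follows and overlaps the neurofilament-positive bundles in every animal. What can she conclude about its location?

The first thing I would check is whether the projection could manufacture the overlap. Nine planes at 0.16 μm steps span about 1.3 μm. With a 63× oil objective, a single optical section is already roughly 0.6–0.8 μm thick, so she is averaging only two or three resolvable depths, around a sixth of the tissue section once blur is included. Axon bundles are typically several to tens of micrometres across. For the association to be false, an unrelated structure would have to lie just above or below the bundles and track their course in every animal, which is implausible. Sequential imaging and her controls also deal with bleed-through and secondary cross-reaction.

The tighter limit is within a bundle. Lateral resolution is roughly 0.25 μm, many central axons are only about 0.2–1 μm wide, and the axon membrane lies just 10–20 nm from the adjoining glial membrane. Signal from axons, myelin and fine glial processes can therefore overlap even in a single plane. That would matter for identifying the cell that carries the protein, but it does not affect her question about bundles.

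She can conclude that Necl-3 is located in or closely along neurofilament-positive axon bundles in the regions examined in these two-month-old rats. The images do not establish whether it sits on the axons or their ensheathing glia, or that it binds neurofilament. If she later wants to assign it to a particular membrane, immunoelectron microscopy would be the appropriate step.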